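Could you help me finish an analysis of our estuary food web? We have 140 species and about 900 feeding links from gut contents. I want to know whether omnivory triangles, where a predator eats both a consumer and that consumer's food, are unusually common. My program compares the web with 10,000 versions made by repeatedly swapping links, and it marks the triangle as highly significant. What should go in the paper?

First see whether that significance repeats. Each shuffled web derives from the last, so even 10,000 can be too alike, exaggerating significance. Run at least four differently seeded chains, save every triangle count, and compare histograms, means, standard deviations and verdicts. If they disagree, increase the swaps before and between samples. Report the range across runs, calling significance unresolved if disagreement persists.

Also check whether the program tests counts or concentration, meaning triangles divided by all connected three-species subgraphs. Shuffling changes that denominator, so verdicts can reverse. Choose before rerunning, and report both.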